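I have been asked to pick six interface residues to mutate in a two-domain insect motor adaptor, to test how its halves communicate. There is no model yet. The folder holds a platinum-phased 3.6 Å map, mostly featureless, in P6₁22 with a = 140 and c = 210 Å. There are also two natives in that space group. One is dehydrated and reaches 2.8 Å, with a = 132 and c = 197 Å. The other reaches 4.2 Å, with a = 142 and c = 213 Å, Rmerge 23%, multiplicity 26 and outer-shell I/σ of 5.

Choosing residues means seeing side chains, so I ultimately need phases for the 2.8 Å set. My instinct is to average straight into it. But both its axes are about 6% shorter, and the molecule may have bent to fit. With only a rough mask and one operator, I could be blending mismatched density and smearing the very interface I need.

The other native is only 1.4% longer on each axis, so it goes first. Its Rmerge looks ugly, but Rpim ≈ 23%/√(26 − 1) = 4.6%, and the outer shell is strong.

I will density-modify the platinum map, place provisional helices and draw a mask around them. After checking that the indexing is consistent, I will give DMMULTI just the amplitudes and sigmas of the 4.2 Å set. The molecule starts in the same orientation and position relative to the symmetry axes, and the operator refines from there.

I am looking for connected density and enough new secondary structure to assign domains and roughly dock homologues. One half may remain poor, and I should not pick mutations from this map.

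Next I will carve out each domain's averaged density and run separate molecular-replacement searches against the 2.8 Å data. Density spares me the mistakes in my provisional coordinates. If one piece searches badly, I will look for a hinge inside it. A top hit with a Z-score around 6 is worth keeping if it adjoins the securely placed domain. I will calculate phases from both together, build only if both are interpretable, and confirm with Rfree.

This route has slender evidence behind it, and shrinkage does not prove motion, so a parallel averaging run with the dehydrated set is a sensible check. Finally, I will compare the domain arrangement between crystals and favour contacts plausible in both, since dehydration could have created some.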